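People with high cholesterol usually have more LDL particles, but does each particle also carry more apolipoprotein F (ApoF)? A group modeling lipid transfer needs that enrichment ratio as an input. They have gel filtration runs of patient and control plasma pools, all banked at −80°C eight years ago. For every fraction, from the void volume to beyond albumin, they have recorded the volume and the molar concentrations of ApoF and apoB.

Each LDL particle contains one apoB molecule, so ApoF per particle equals moles of LDL-bound ApoF divided by moles of LDL apoB.

The numerator depends on the sample's history. At collection, ApoF was on LDL or in a 470 kDa HDL-associated complex. That complex appears to survive storage, whereas LDL gradually sheds its ApoF into a form eluting near 96 kDa. After eight years, comparing LDL fractions alone means dividing one tiny remnant by another.

What LDL lost, the new peak gained. Summing concentration times volume within each peak therefore gives:

**q = (LDL-peak ApoF + 96 kDa-peak ApoF) / LDL-peak apoB.**

The 470 kDa pool does not enter. The denominator must span the whole LDL peak, because all of those particles contributed to the released protein, and a narrower window would inflate q.

Calculate q for each pool, treating it as one replicate. The enrichment is mean patient q divided by mean control q. Since this reconstruction has been tested only lightly, check the ratio in fresh plasma before the model relies on its precise value.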